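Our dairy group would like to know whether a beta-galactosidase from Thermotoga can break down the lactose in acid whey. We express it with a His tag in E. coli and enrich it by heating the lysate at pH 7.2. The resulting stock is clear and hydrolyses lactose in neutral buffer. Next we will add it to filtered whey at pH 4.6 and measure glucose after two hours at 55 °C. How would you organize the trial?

Begin by finding out whether your stock stays soluble in whey. Heat-enriched protein that behaves well at neutral pH can largely precipitate in acid, so low glucose could make you reject a useful enzyme. This is known from one unrelated enzyme and may not apply to yours.

Incubate the intended dose in whey for two hours at 55 °C, alongside whey alone. Centrifuge both, compare pellets and supernatants by SDS-PAGE, and measure glucose. If the enzyme stays dissolved and works, continue with heating.

If it ends up in the pellet, bind fresh, unheated, clarified lysate to nickel resin and wash with neutral buffer. Elute at pH 7.4 with about 240 mM imidazole, then desalt at the same pH. Avoid EDTA elution unless you know the enzyme needs no chelatable metal. Keep the stock neutral until you add it to the whey, measure the mixture's pH, and repeat the pilot. If this preparation also precipitates, the enzyme itself may not tolerate those conditions.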